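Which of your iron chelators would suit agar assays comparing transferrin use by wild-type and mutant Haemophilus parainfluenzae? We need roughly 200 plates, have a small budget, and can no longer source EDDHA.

Deferoxamine mesylate is my pick. It binds ferric iron tightly and dissolves in water, and 1 g is ample, since 200 plates of 25 ml at 100 µM take about 330 mg.

1. Use BHI agar with 10 µg/ml NAD. Omit blood and haemin, which supply iron and which H. parainfluenzae doesn't need.
2. Add fresh, filter-sterilised deferoxamine at 50 °C. Pilot 25, 50, 100 and 200 µM, checking lawn suppression and rescue by an iron salt. Keep doses where wild type grows strongly on transferrin and a receptor-null mutant fails, since barely clearing the lawn may allow growth on released iron. Without that control, receptor dependence is unverified.
3. Spread washed, iron-starved cells thinly and add discs with 10 µl of human transferrin (10 to 20 mg/ml, preferably partially saturated). Include apo-transferrin, buffer and 1 mM ferric nitrate controls.
4. Read after 24 and 48 hours at 37 °C in 5% CO2. Compare mutants at both ends of your range, since high doses may make accessory genes look essential.

If deferoxamine won't suppress growth, your strain may use its iron complex. In that case try 2,2'-bipyridyl, titrated from 100 to 400 µM. It is cheap, but enters cells and binds other metals, so confirming iron rescue matters even more.

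Test your wild type before pouring the whole batch, because many H. parainfluenzae strains don't use transferrin. H. influenzae makes a good positive control if you supply protoporphyrin IX as well as NAD. Stick to one lot of medium, as its iron content determines the chelator dose.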